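Dear student,

A model denied a term it needs will stretch the terms it has.

Think of plastic fragments soaking up a pollutant. There is often an initial rush, and a single exponential starting from zero can only accommodate it by running too fast. The curve looks respectable, yet materials can be ranked backwards.

Or think of relating brain activity to how valuable a choice seems. People are surer of valuable choices, and the activity follows sureness too. A regression containing only value can award it credit for both.

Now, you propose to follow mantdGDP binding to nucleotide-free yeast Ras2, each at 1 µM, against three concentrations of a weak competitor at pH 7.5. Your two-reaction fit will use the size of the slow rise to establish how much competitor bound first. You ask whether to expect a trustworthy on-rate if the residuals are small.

One term is again being asked to explain a whole signal, and it can stretch without spoiling the residuals. Your counterpart to the rush, or to sureness, would be protein that becomes able to bind only slowly. KRas seems to contain some, though for Ras2 I am guessing. With a quarter unavailable and excess ligands competing equally, the calculated on-rate inflation is about 1.7-fold. Your factor could differ.

Fortunately, you can remove the competitor and see whether a slow phase survives. Do so with the same preparation and recording length, comparing the trace with numerically integrated one-step binding. If extra signal arrives late, put reversible conversion from a non-binding state into the scheme, free its proportion, and fit every trace together, this one included.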